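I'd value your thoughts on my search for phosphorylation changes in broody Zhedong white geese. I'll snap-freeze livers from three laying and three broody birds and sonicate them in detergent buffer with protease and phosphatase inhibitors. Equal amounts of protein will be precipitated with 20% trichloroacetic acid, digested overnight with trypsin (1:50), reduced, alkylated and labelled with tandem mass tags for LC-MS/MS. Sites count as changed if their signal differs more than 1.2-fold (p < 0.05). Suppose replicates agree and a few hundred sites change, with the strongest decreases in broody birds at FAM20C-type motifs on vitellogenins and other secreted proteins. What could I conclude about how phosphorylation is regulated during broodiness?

A phosphopeptide's signal reflects the amount of its protein multiplied by the fraction phosphorylated at that site. Loading equal total protein does not equalise individual proteins.

That matters here because vitellogenins and other yolk precursors are made in the liver under oestrogen control, and production largely shuts down when laying stops. Secretion clears the liver's existing pool in roughly hours, whereas broodiness lasts weeks. Their abundance could therefore fall roughly tenfold to a hundredfold or more, while the 1.2-fold threshold needs only a 17% decrease. A protein falling tenfold with occupancy fixed at 90% gives a tenfold loss of site signal without any change in phosphorylation per molecule. Tandem mass tag ratio compression would soften that difference but leave it well above threshold.

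The motif pattern adds little independent evidence. FAM20C phosphorylates most secreted phosphoproteins, so losing its heavily phosphorylated yolk substrates automatically concentrates S-x-E motifs among the decreases. Replicates would agree because every broody bird undergoes the same shutdown.

The supportable conclusion is that broody livers contain less of these phosphopeptides, most likely because yolk protein production has fallen. The data would not establish reduced FAM20C activity or altered site occupancy. To test regulation, reserve some of the same labelled digest for total proteome measurement, enrich phosphopeptides from the remainder, and divide each site's ratio by its protein's ratio from unmodified peptides. Changes that survive are candidates for regulation, although corrected values will be unreliable where vitellogenin approaches background in broody birds.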